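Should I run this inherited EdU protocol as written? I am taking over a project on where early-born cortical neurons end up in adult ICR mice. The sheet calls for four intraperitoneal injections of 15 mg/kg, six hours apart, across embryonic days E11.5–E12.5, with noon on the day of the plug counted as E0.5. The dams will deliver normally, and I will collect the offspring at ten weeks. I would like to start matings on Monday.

Keep the four injections and their six-hour spacing exactly as written. That is a workable schedule for ICR dams at E11.5–E12.5, and it yields labeled offspring that reach adulthood.

The time to intervene is when someone carries a denser schedule forward from the previous day. Six injections four hours apart at E10.5–E11.5 let somewhat more than half of ICR pups grow up, whereas frequent injections at E11.5–E12.5, probably spaced the same way, leave almost all of them stillborn or abandoned. The remedy for that problem is four doses of 15 mg/kg at six-hour intervals, which is what your sheet already specifies. Your strain and stage match too.

There is therefore no need to thin it further. Each pulse marks only the cells copying their DNA within a few hours, so dropping doses would give up labeling that you want. When you write up, avoid claiming that every neuron born in the window was marked. Set up your matings on Monday, inject according to the sheet, and collect at ten weeks.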